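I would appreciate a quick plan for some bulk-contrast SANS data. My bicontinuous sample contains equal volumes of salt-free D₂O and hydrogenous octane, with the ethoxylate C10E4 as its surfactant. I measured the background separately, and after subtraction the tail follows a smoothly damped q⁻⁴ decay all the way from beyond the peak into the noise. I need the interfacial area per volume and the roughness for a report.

Tail fits become suspect when bulky hydrogenous sugar headgroups add high-q scattering, lowering the fitted roughness and inflating the area. Your surfactant is an ethoxylate and its tail is clean, so ordinary Porod analysis applies.

Fit I = Kq⁻⁴exp(−q²t²) to the subtracted data, using the range where q⁴exp(q²t²)I is flat. Integrate Q = ∫q²I dq and calculate S/V = πφ(1−φ)K/Q, with the oil fraction φ equal to 0.5. Report S/V and the roughness t with their usual uncertainties. A roughness of around 4–5 Å would be typical.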